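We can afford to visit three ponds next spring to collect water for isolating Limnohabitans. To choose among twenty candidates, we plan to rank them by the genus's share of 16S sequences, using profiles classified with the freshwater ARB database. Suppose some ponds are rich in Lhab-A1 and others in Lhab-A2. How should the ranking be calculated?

Leave Lhab-A2 out of the score initially, recording it as Comamonadaceae with its tribe label. Sequences inherit their nearest reference's label, and in one database version this label covers both LimD (Limnohabitans) and GKS16 (related to Polaromonas). Its count therefore equals LimD plus GKS16, in proportions that perfect matches to the tribe cannot reveal.

One workable way to separate those terms is to realign your sequences with the tribe's references and named Limnohabitans, Polaromonas, Rhodoferax and Curvibacter, checking placement in a bootstrapped tree. Rank ponds by their share of Lhab-A1, Lhab-A3 and well-supported LimD.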